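Dear colleague,

A hasty reader, seeing disordered retinal layers after an essential gene is deleted with the 12-kb Crx-Cre driver, would blame the photoreceptors it is meant to target. Yet this mouse driver also deletes in the neighbouring pigment epithelium, and the disorder probably comes from deletion outside the intended cells.

Similarly, the supposedly neuronal synapsin promoter can drive a delivered gene in most inner hair cells of the newborn gerbil ear, possibly owing to high local dose. In each case, an address thought to be unique has other occupants.

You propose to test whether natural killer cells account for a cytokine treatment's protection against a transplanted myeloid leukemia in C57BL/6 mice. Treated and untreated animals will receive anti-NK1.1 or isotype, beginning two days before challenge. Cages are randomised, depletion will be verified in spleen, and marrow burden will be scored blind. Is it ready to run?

Your antibody also delivers to an address, and cells outside the original survey may share it. Here the leukemia stands where the pigment epithelium and hair cells stood. The error would run differently, however. Extra deletion in the eye probably exaggerates a role, whereas killing leukemic cells would offset the loss of natural killer cells and understate theirs.

I don't know that your line carries NK1.1, but ancestry does not protect a tumor from a depleting antibody. MOPC315 myeloma reportedly bears CD4, and anti-CD4 probably slows it for that reason. Hold the mouse order until you have stained your challenge stock with the depleting clone, with Fc blocking and isotype and splenocyte controls. Check leukemia from untreated mice too, excluding host lymphocytes. If both are negative, proceed. Otherwise, use a target-knockout line, once you have confirmed that growth and cytokine protection are preserved and any direct antibody effect is gone.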